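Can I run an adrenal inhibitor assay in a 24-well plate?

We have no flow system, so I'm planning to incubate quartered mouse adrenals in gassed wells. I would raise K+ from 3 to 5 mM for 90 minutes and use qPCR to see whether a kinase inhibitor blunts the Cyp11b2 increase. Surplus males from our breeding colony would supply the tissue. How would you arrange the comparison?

Going straight to drug versus vehicle assumes there is an increase to blunt. In perifusion, male fragments show no detectable induction at 5 mM, while female fragments roughly double the transcript. Static wells need their own check.

Run females alongside your males without drug. Stimulate one gland per mouse, leave its partner at 3 mM, and calculate 2^(−ΔΔCt) within each animal, keeping the sexes separate. If neither sex responds, troubleshoot the preparation. Otherwise, test the inhibitor in mice that do respond, and plan on those being females.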